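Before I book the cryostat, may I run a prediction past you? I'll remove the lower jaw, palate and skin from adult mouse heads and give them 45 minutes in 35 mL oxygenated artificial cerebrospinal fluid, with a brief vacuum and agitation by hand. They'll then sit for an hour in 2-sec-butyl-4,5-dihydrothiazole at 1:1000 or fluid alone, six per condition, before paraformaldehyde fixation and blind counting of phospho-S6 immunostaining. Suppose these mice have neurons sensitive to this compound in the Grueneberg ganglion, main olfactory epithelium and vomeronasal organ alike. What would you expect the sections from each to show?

The main difference between your preparation and a living mouse is delivery, since there is no sniffing or vomeronasal pumping. Poor access would not cancel against the control, because it would simply make a sensitive organ look silent. However, removing the skin and palate shortens the routes in, and the vacuum and agitation should replace trapped air with fluid. A 1:1000 dilution is roughly 7 mM, and this small, fairly lipophilic molecule can diffuse roughly one to two millimetres in an hour, through tissue as well as along ducts. Sensitive neurons generally respond at micromolar concentrations or below, so delivery would have to fall short by around a thousandfold to hide them. That is unlikely for the superficial Grueneberg ganglion or the flooded nasal cavity. The vomeronasal organ, with its capsule and narrow duct, may respond later and less evenly, but it should still receive enough.

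Dissection, cooling and limited oxygen could also alter S6 phosphorylation. Both groups share that handling, the thin epithelia lie close to oxygenated fluid, and the 45-minute rest lets some earlier activity fade. Under two hours is a reasonable survival time if you keep the bath oxygenated, and an hour of stimulation suits this marker.

The one thing the control does not share is the high chemical load, which could recruit weakly tuned neurons or irritate tissue. This limits what you can say about sensitivity at natural concentrations, but it is unlikely to erase the response. Widespread staining of supporting cells would be the warning sign.

I would expect more phospho-S6-positive neurons in treated heads than in fluid-only heads in all three organs. Look for a substantial fraction of the clustered Grueneberg cells, scattered neurons in the main epithelium, and a sparser, possibly patchier subset in the vomeronasal epithelium, each above some control background. I would book the cryostat.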